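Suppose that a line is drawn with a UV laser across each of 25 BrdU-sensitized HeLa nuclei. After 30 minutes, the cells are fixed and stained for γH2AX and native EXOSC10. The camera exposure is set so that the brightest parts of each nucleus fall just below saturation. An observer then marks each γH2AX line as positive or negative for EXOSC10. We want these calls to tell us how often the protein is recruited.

Let T be total EXOSC10 and f its nucleolar fraction. Nucleolar brightness scales with fT and sets the exposure, while stripes presumably draw on the remainder, (1 − f)T. In this rough model, displayed stripe brightness scales with r(1 − f)/f, where r is recruitment efficiency. Since f is large, real stripes can look negative.

We must therefore lower f while preserving r. Inhibiting RNA polymerase I lowers f, whereas inhibiting polymerase II lowers r. Hence, treat for one hour before irradiation with actinomycin D at just 40 nM, which preferentially inhibits polymerase I.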